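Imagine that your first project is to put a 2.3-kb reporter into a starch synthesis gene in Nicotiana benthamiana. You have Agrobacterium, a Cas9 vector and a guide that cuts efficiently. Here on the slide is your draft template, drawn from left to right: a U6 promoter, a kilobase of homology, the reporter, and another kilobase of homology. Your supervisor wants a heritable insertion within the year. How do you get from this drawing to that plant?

We all draw promoters on the left, because that is how we express genes. But this promoter is there to open the donor duplex, and its placement can decide whether it helps at all. You may get nothing from the left and a severalfold improvement from the right.

So turn your one drawing into three. Keep the original. Make a second with U6 beyond the right arm, pointing back through the donor. Make a third with no promoter. Put guide sites on both sides of each entire module, so that Cas9 frees it from the T-DNA.

Now infiltrate leaves, keeping nuclease and guides constant. Use an in-frame reporter with an intron, so that the bacteria cannot supply the signal. Wait two days, divide each activity by the promoterless activity, and do this independently at least three times. The highest ratio goes forward. If you have no way to screen, take the backward design.

Suppose your original looks flat. Write down that U6 failed in that position and direction. You will be tempted to blame polymerase III for stopping early, but opening DNA may not take a full transcript. You will also be tempted to settle for the bare donor, and that can mean a whole round of regeneration without one knock-in.

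You can add vCas9, which makes staggered cuts. You can also tether the donor by giving it piggyBac terminal repeats and attaching integration-defective piggyBac transposase to Cas9. Use the C-terminus, because the other fusion cuts poorly. Expect the combination to give less than the product of its parts.

How many plants do you need? For a 95% chance at frequency p, take ln(0.05)/ln(1−p), which is 32 if you assume 9%. Sequence across both junctions from outside the arms, confirm the whole insert, and follow its segregation in the offspring.

Remember that the right-end preference has little testing behind it, and either position or direction could be responsible. Your screen tells you what suits your gene. To claim that transcription is the cause, you would also need a dead-promoter control.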